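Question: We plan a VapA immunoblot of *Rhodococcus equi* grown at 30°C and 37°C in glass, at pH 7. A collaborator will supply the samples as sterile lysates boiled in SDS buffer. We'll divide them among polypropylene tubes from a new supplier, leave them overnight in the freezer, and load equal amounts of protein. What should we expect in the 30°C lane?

Best answer: You are changing suppliers with no overlap, which can produce a sudden shift because equivalent products are never alike in every property. VapA is a known example. Certain lots of plastic turn its gene on during growth at 30°C, raising the mRNA some seventyfold, so a negative control can acquire a band. Hence the advice to grow such controls in glass and check plastic culture vessels against it.

However the plastic does this, making new transcript and protein takes working cells. Your tubes will receive only dead, denatured material, whose VapA content was set during growth in glass. No lot of polypropylene can add to it.

Expect no detectable VapA at 30°C and a clear band at 37°C. Aliquot into the new tubes and run the blot as usual.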